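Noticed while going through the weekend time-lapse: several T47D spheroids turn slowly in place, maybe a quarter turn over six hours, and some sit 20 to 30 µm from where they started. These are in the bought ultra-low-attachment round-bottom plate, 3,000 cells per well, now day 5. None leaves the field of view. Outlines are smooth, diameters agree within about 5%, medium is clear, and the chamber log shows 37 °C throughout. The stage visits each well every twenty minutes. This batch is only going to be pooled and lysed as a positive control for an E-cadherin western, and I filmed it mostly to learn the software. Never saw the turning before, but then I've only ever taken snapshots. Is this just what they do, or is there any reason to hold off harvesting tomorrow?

Yes, this is normal, and I'd harvest tomorrow as planned. Nothing anchors a spheroid in an ultra-low-attachment well, so stage movements and gentle convection can turn it and shift it by 20 to 30 µm. Epithelial cells can also rotate a spheroid by moving collectively. Neither matters for your western, and smooth, compact T47D spheroids should make a good E-cadherin control.

For the harvest, I'd do the following:

1. Pool the spheroids with a wide-bore tip into a low-binding tube on ice. Take the whole plate if you can, since 96 wells at this size will probably give tens of micrograms to around a hundred of protein.

2. Spin at about 200 g for three minutes and wash twice with cold PBS to remove serum protein. Skip trypsin, which cleaves E-cadherin, and watch the pellet because it is easy to aspirate.

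3. Add 50 to 100 µL of RIPA with protease inhibitors per plate to keep the lysate concentrated. Leave it on ice for 30 minutes and sonicate briefly or pipette hard, as compact spheroids lyse more slowly than monolayers.

4. Clear at about 14,000 g for ten minutes at 4 °C, measure protein by BCA, and load 10 to 20 µg. Expect the main band near 120 kDa, sometimes with a fainter precursor just above it.

If you have only a few wells, lyse the washed pellet directly in 30 to 40 µL of Laemmli buffer and heat it, which loses less material but rules out a standard BCA assay. Freeze any spare lysate in single-use aliquots at −80 °C for later blots.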